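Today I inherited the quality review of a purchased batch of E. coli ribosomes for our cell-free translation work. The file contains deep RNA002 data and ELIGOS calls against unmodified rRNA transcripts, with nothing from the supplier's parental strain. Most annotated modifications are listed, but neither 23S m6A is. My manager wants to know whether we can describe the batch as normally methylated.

I cannot sign that yet, because these two absences mean different things. Wild type normally gives no A1618 call in this workflow, so that site stays undetermined. It normally does give an A2030 call, so blaming poor m6A detection could conceal reduced RlmJ methylation. Experience varies between labs, so I will check wild-type ribosomes identically. If they show A2030, I will compare error rates within five nucleotides of it. A batch rate that has fallen towards the unmodified transcript's would support a reduction, which I will confirm by SELECT.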